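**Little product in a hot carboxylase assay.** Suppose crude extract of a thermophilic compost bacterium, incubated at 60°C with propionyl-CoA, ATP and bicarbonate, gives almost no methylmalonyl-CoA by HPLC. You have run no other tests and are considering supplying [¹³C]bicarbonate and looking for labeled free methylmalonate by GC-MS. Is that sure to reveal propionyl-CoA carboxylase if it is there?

Scoring this extract as inactive could discard a working enzyme, because CoA-based readouts miss any released acid. But no, success isn't assured. Thin evidence from another thermophile shows labeled methylmalonate appearing despite scarce thioester, perhaps through hydrolysis, perhaps because activity is weak.

First incubate about 0.1 mM methylmalonyl-CoA at 60°C in mix lacking propionyl-CoA, with and without extract. Quench cold at 0, 1, 5 and 10 minutes for HPLC. If it becomes mainly succinyl-CoA or succinate, follow those. If it hydrolyzes, or survives but you need more sensitivity, try labeled methylmalonate.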